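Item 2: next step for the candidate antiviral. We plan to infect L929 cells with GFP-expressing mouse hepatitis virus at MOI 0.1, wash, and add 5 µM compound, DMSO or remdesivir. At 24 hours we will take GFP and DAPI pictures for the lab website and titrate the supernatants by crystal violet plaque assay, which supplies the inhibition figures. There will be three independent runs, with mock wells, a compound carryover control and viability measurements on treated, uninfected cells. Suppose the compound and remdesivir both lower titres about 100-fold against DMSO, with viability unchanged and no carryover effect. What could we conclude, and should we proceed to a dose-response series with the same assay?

A hundredfold fall in plaques could arise if the compound killed the host cells, or if it travelled with the supernatant and suppressed infection in the titration plates. Unchanged viability argues against the first, and the carryover control addresses the second. Viability in uninfected cells cannot exclude every subtle effect on the host, but an effect that limits virus production while sparing the cells would still be antiviral activity. The solvent is accounted for by DMSO, and residual inoculum is reduced by a wash that precedes all treatments. Three independent runs make a single dosing or dilution error unlikely.

A compound that quenched GFP or interfered with its expression could produce impressive pictures without inhibiting the virus. That cannot explain these figures, because they come from plaques stained with crystal violet, and the pictures are only for the website. No optical control is needed for the conclusion.

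Had there been no reduction, the worries would have been an insensitive assay or a harvest so late that treated cultures had caught up. The response to remdesivir, and the compound's own effect, show that this timing can resolve inhibition. The similar reductions do not establish equal potency, however, since a single concentration may sit on the plateau of either curve. Nor do they establish a shared mechanism. At MOI 0.1 over 24 hours the virus goes through several cycles, so effects on entry in later rounds, replication, assembly, release or particle infectivity could all lower the titre. Those are questions for later, and none undermines measuring potency now.

You could conclude that 5 µM compound reduces the yield of infectious mouse hepatitis virus in L929 cells about a hundredfold, without detectable toxicity under these conditions. Proceed to the dose-response series with the same assay and its existing controls.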